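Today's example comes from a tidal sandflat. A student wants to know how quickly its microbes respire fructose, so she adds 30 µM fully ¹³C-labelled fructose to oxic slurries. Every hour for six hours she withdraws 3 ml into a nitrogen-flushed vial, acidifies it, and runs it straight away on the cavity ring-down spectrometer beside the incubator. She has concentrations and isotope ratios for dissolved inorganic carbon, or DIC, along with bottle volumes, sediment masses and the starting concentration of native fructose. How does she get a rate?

Begin by asking whether each reading represents the bottle at the moment of sampling. That becomes doubtful when subsamples are poisoned and stored, because cells can survive even mercuric chloride and go on respiring leftover label. In that case you would freeze a second portion each time and check that substrate loss accounts for the labelled carbon found.

Our student, however, acidifies and measures each sample as she takes it. There is no storage period in which extra ¹³CO₂ could build up. She needs no frozen portions, and the ordinary calculation is right.

First, she converts each reading to excess ¹³C. She subtracts the natural ¹³C atom fraction, about 0.011 and best measured on her own unlabelled water, from the sample's atom fraction. She multiplies that difference by the DIC concentration. Her time-zero value should lie near zero.

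Second, she turns concentrations into amounts. She multiplies by the liquid volume in the bottle at that time, adds the excess ¹³CO₂ in its headspace, and adds back what earlier withdrawals carried away. This gives the total labelled inorganic carbon produced so far.

Third, she plots those totals against time and fits a line for each bottle over the interval where the rise is straight. The slope is labelled carbon respired per hour.

Fourth, she allows for the sand's own fructose, which the microbes also consume. She divides the slope by the labelled fraction of the pool. If native fructose were 10 µM, that fraction would be 30 out of 40, or 0.75.

Finally, she divides by the mass of sediment in the bottle, so that the water added to make the slurry does not distort the answer. She can divide by six if she wants fructose molecules instead of carbon atoms. She then reports the mean and spread across her bottles.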